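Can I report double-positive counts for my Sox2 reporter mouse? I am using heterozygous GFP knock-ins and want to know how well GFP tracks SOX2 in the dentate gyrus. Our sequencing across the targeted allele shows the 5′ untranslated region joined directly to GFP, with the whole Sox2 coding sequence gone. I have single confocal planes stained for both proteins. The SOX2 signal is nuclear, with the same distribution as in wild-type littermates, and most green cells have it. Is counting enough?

Yes, go ahead and count the overlap in both directions. Divide double-positive cells by all GFP-positive cells to learn how often green cells contain SOX2. Then divide them by all SOX2-positive cells to learn how much of the native population you capture.

Co-staining becomes circular when a reporter retains a piece of the native protein that the antibody recognizes. The reporter then supplies both signals, sometimes making a nuclear protein appear to fill the cytoplasm. Your sequencing shows that no Sox2 coding sequence remains in that allele, so there is no such piece. The normal nuclear pattern agrees, and your antibody is reading protein from the intact allele. You have no need for fusion expression tests or an indirect comparison through another marker.

Score each channel separately before merging, include dim nuclei above background, and keep your usual single-stain and secondary-only controls. Report the fractions for each animal. Some green cells may lack SOX2 because GFP can persist after a cell begins differentiating, so note where any mismatches lie.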